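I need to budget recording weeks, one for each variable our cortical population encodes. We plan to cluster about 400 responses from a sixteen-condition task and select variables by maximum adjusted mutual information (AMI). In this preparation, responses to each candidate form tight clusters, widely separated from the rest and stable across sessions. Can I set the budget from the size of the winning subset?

Your budget equates resolved groups with underlying variables, and such counts run low when neighbours blend. That requires groups that are close relative to their spread. In pooled orbitofrontal recordings, correlated variables and changing preferences probably create this overlap, making the AMI maximum conservative.

Your clusters are narrow and far apart, however, and pooling stable sessions won't widen them. These are the conditions in which undercounting should matter least. Go ahead with the ordinary analysis: compute AMI across cluster counts and candidate subsets, take the peak, and allow one week for each variable selected.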